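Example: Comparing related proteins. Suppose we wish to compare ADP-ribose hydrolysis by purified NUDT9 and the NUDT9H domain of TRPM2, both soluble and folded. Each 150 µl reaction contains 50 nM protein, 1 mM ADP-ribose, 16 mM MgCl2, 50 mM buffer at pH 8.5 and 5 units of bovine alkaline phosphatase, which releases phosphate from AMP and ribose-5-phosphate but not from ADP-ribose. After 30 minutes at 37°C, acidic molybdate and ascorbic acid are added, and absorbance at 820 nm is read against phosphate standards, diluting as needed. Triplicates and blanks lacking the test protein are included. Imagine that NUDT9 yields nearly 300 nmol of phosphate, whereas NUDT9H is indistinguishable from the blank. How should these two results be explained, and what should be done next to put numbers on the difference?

Hydrolysis splits ADP-ribose into AMP and ribose-5-phosphate, and the phosphatase releases one phosphate from each, which is measured as molybdenum blue. Each reaction holds 150 nmol of substrate, so the maximum yield is 300 nmol of phosphate.

Could the phosphatase be limiting? Five units nominally release about 5 µmol per minute, roughly 500 times the average 10 nmol per minute needed, leaving ample margin at pH 8.5. The nearly full yield confirms that it kept up.

NUDT9 is thus an active hydrolase that consumed essentially all its substrate, whereas folded NUDT9H has no detectable activity under these conditions. With 7.5 pmol of protein, NUDT9 averaged roughly 11 turnovers per second, a lower bound because the substrate ran out.

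To quantify the difference, dilute NUDT9 or shorten the incubation, measure initial rates below about 10% conversion, and vary ADP-ribose to obtain kcat and Km. Assay NUDT9H with more protein for longer, alongside matched blanks. If it remains at background, report an upper limit on its turnover and the resulting minimum fold difference.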